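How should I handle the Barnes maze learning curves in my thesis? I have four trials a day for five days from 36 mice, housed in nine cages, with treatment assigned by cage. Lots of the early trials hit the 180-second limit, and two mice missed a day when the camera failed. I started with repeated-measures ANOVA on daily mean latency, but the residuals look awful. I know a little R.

I'd analyze individual trials with a mixed-effects Cox model. A trial ending at 180 seconds is censored, meaning you only know that escape would have taken longer. That ceiling, plus the usual skew in latencies, probably explains your residuals. The model also needs cage, because your treatment comparison rests on nine experimental units.

Make one row per trial, with escaped coded 1 for success and 0 for a timeout. Keep both mice affected by the camera failure and omit only their missing trials. Center day on day 3, load the coxme package and fit:

`coxme(Surv(latency, escaped) ~ treatment * day_c + trial + (1 | cage/mouse), data = d)`

The treatment term compares groups midway through training, with a hazard ratio above 1 meaning faster escape. The interaction tests whether they improve at different rates. Compare against day as a factor in case learning plateaus, and check proportional hazards using cox.zph on a corresponding coxph fit.

With nine cages, the p-values may be optimistic, especially if cages differ in learning rate. Report confidence intervals and add a cage-level permutation test on one summary chosen beforehand, such as mean capped latency over days 2 to 5. A four versus five split allows only 126 allocations, so expect limited power.

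If hazards are clearly not proportional, or you prefer results such as "30% shorter escape times," use a censored lognormal model in brms. It takes more setup but easily accommodates individual learning slopes. An ordinary mixed model on log latency would only suit data with few timeouts.

For the main figure, plot daily median latency by treatment, with faint lines for cages and a second panel showing the proportion of trials completed. If you have the videos, also score latency and errors to the first target visit, since mice often find the hole without entering. In your methods, explain that censoring and cage allocation prompted the change from ANOVA.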